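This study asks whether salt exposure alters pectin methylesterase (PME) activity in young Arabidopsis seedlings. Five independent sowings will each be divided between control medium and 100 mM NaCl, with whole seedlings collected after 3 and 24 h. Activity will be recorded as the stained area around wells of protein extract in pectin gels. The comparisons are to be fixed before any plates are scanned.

The primary comparison will be between assay gels. Salt appears to activate existing PME without raising its amount, so comparing seedling treatments on one gel would remove the ionic difference of interest.

Protein will be extracted with 500 mM KCl in place of NaCl. Each extract will be assayed with and without 100 mM NaCl in the gel, at 5 µg per well in a constant buffer volume. Boiled extract will check staining on both gels. We will calculate log(area with salt / area without) per extract, average within sowings, and report the mean and confidence interval across sowings.

The second comparison, between treated and control extracts on unsupplemented gels, will estimate extractable activity.

The third will assess wall de-esterification using 2F4 and JIM5 dot blots at 5 µg sugar per spot, with Na₂CO₃-treated positive controls. It will include seedlings given salt plus calcium, which should restrain PME.

We will infer activation if the log ratio is positive, extractable activity is unchanged, and salt causes de-esterification that calcium reduces. We will make no claim about tissue, isoform or sodium specificity.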